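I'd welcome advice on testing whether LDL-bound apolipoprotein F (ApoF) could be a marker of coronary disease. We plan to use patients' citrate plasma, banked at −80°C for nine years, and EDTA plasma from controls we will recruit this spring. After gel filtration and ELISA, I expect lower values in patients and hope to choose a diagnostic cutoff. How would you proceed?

A cutoff taken straight from the LDL fractions could separate old tubes from new ones while seeming to detect disease. The LDL peak loses ApoF at −80°C. From bench experience, expect about a fifth to go within six months and very little to remain after nine years.

Ideally, recruit both groups anew, using one anticoagulant and freezing for no longer than two months. To use your bank, replace the spring controls with citrate controls stored equally long.

For those archived samples, extend the ELISA from before LDL to past albumin to capture the 96 kDa peak that develops in storage. Locate it with size standards, and LDL by cholesterol. Run one of the oldest samples beside fresh citrate plasma, avoiding high triglycerides; seeing this peak only in the old one supports summing.

Add concentration times fraction volume over both peaks and divide by the plasma volume loaded. The extra peak likely originates from LDL, but the sum isn't proven to reproduce pre-storage values. Compare the matched groups on these estimates, and set any diagnostic cutoff with fresh or briefly frozen plasma.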